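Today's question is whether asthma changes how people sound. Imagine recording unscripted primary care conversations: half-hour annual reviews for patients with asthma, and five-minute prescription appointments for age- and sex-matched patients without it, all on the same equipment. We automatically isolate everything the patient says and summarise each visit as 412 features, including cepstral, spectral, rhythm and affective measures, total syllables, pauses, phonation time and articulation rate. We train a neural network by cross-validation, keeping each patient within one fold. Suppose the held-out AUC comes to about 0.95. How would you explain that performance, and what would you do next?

We should start by asking what separates the two sets of recordings. Every patient with asthma has a half-hour review, and every control has a five-minute appointment. Total syllables, pause counts and phonation time all grow with the length of a conversation, so we might expect them to differ roughly sixfold even if asthma had no effect on the voice. Any one of them could separate the groups almost perfectly.

Our precautions don't touch this. Matching handles age and sex, shared equipment handles the microphone, and keeping each patient within one fold stops the network from recognising individuals. But appointment type tracks diagnosis in every fold, so the shortcut works just as well on held-out patients.

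Could we drop the totals, or cut all the recordings to the same length? That would help, but describing a year of symptoms is a different speaking task from requesting a prescription. It invites longer sentences, different pauses and a different emotional tone, all of which reach our rhythm, affective and spectral features. Nor can we adjust for visit type statistically, because we have no visit type containing both groups.

As a quick check, we can classify patients using only recording length or total syllables, which will probably match or beat the network. To answer the original question, we need new recordings in which both groups do the same thing, such as reading a fixed passage and sustaining a vowel, or attending the same kind of appointment. We would then analyse equal amounts of speech, use rates in place of totals, and test on new patients.

The AUC of 0.95 is most plausibly the network telling long reviews from short appointments. Asthma may well change how people sound, but we need comparable recordings to find out.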